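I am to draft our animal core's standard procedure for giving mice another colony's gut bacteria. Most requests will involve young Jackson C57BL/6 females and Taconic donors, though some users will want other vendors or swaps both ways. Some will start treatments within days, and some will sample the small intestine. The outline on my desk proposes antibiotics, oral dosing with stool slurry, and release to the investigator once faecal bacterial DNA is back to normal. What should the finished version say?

The release rule has to change first. In Jackson females, total load recovers within a day of gavage, and about four days after antibiotics with no transfer at all. Stool needs about a week after gavage to look like Taconic stool, against one day of co-housing. The outline would hand over mice with incomplete communities, so my version will run as follows.

1. Ask for the donor colony, recipient colony, intervention day and gut site.

2. Pilot every direction in a few recipients for four weeks, with the intended method and housing, and include the intervention day. Sequence 16S at the site under study, comparing donor-specific and native variants with untreated mice from both colonies. Gavage establishes Envigo microbiota in Jackson mice but fails in reverse, where the native community rebounds. Users must not assume that co-housing fixes this.

3. Deplete with drinking water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days. Follow with one day of plain water.

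4. Co-house for early interventions or ileal work. At two weeks, the ileum is donor-like in co-housed recipients but still distinct in gavaged ones. Place each female with an untreated, age-matched female donor in a fresh cage, with bedding, food and water all autoclaved.

5. Keep those pairs intact, because it isn't established that the transfer holds after separation or past two weeks.

6. Offer gavage for Taconic-to-Jackson projects that can wait and need only donor-like stool. Dose on two consecutive days and allow at least a week. Caecal contents are no quicker than faeces. This schedule isn't established for males, human donors or stored material, so such requests get dates only after step 2.

7. Verify composition by sequencing, and report that in place of total load.

On the request form, I'll make co-housing with compatible live donors the default whenever time is short or the ileum is the target.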